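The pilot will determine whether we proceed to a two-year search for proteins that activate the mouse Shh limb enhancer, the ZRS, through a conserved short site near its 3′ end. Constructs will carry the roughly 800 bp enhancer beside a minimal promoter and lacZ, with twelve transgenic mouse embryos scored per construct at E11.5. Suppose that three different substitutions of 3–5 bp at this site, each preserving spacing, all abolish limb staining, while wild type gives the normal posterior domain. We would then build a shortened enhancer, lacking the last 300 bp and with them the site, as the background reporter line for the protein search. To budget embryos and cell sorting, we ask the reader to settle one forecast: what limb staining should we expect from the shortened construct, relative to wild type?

The tempting forecast is no staining: if changing a few bases kills the enhancer, removing them should too. Could the substitutions be misleading? One might accidentally create a repressor site, but three different ones are unlikely to. Spacing is preserved, so altered helical phasing is a poor explanation. Integration effects can silence individual embryos, but hardly twelve per construct across three constructs while wild type works. I would accept that the site is required in the 800 bp enhancer.

However, every one of those mutants retains the surrounding 3′ sequence, whereas the truncation removes it. A blank reporter follows only if the remaining 500 bp also needs the site, which the pilot never tests. The site might supply essential activation, or it might counteract an inhibitory influence from its own neighbourhood. Both give identical substitution results, but in the second case the deletion removes the inhibition along with the need to overcome it.

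What remains therefore matters most. The 5′ and central ZRS holds much of the conserved core, with ETS, HOX and HAND2 inputs that supply limb activation and posterior identity. With so many activating inputs, complete dependence on a few outlying bases is at least as suggestive of a disabled regulatory module interfering with the core as of a missing master activator. Moreover, your enhancer sits beside its promoter, so any 3′ function needed to reach Shh across nearly a megabase is dispensable. These considerations favour a fragment that works alone, although the inhibitory mechanism is only my inference.

I would budget for posterior limb staining broadly like wild type, possibly weaker or in fewer embryos. My confidence is moderate, about 70 percent that clear staining persists, which would make this unsuitable as a negative background. Add twelve embryos carrying the shortened construct to the pilot, stained alongside wild type, before making the line or committing to the search.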